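How much does an inhibitor's label tell you about its effects? Neuroscientists use S0859 to stop proteins that carry bicarbonate into cells. At a working dose, it can also silence GABA-A receptors, the main brakes on mature neurons. A circuit that then fires faster may be responding to lost brakes, while the transporters get the credit.

Airway researchers apply the same drug and expect the current across a cell layer to fall. It first rises briefly, probably because separate chloride channels open. For a while the rise conceals the decline, making inhibition look weak. In both fields, one measurement pools two actions of a drug.

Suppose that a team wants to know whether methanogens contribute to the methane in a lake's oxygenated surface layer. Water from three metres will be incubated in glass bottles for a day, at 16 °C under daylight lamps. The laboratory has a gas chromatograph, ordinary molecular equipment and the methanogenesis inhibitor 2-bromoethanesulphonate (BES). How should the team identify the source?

The tempting route is to add BES and subtract, which asks one chemical to single out one process in a whole community. Anything else it alters gets charged to that process. Here methane is the pooled measurement, methanogens correspond to the transporters, and other microbes to the unintended receptors or channels. If those microbes make extra methane, the methanogens will be undercounted or dismissed.

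The analogy cannot supply the direction, but BES is known to stimulate production in some oxygenated lake water, occasionally many-fold and without detectable methanogen activity. Photosynthetic bacteria may be responsible. An unchanged rate could therefore conceal successful inhibition offset by stimulation. Unlike the airway transient, this cannot be assumed to pass if you wait.

Measure genes and transcripts of the methanogen marker mcrA in unamended bottles, at the start and end. Absence, with adequate detection limits, supports a minor role. If you also use BES, sacrifice triplicates at several times and test for rate changes in either direction. Without the molecular evidence, report only the net effect of BES.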